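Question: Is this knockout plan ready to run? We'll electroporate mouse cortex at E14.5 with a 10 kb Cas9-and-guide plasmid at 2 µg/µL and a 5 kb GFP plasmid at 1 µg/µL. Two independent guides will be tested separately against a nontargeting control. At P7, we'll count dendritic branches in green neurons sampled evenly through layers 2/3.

Best answer: Off-target editing is the familiar worry, and your independent guides already address it.

What remains is that the visible molecule is half the length of the active one. Pulsed through a dense material, smaller DNA tends to move farther, and tissue is probably no exception.

Your GFP can therefore reach departing cells beyond most of the Cas9 plasmid. Scoring them as knockouts would shrink the phenotype, or suggest that deeper neurons don't need the gene.

Change the reporter before starting. In this preparation, the larger plasmid skews toward later-born neurons near the pia, while an earlier-born, deeper fringe expresses only the smaller. Your mixture is already equimolar, and that doesn't prevent it. Use a GFP plasmid of about 10 kb at 2 µg/µL, bringing total DNA to the ceiling of about 4 µg/µL. Check both preparations uncut for comparable supercoiling. Then pilot a 10 kb red and green pair, which should show no depth offset within each brain.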